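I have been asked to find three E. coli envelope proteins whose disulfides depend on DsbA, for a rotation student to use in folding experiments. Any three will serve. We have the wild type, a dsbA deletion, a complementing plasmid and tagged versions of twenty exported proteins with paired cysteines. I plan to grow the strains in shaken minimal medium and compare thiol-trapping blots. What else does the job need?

Most people would start with two shaken flasks per candidate and pick the largest shifts. Before doing the same, I should think about what that would miss.

Some DsbA substrates, OmpA among them, remain substantially oxidized in an aerated mutant, and much of this oxidation depends on oxygen during growth. If I needed a complete inventory, or wanted to call a weak responder independent of DsbA, I would also grow both strains in completely full 15 mL screw-cap tubes.

But any three will serve. The masking is partial and affects only some proteins, while other substrates clearly lose oxidation in an aerated mutant. Overlooking a masked one costs this project nothing, and it does not make a strong hit less real. Flasks are enough, so my steps are these.

1. I will grow both strains carrying each tagged candidate, matching medium, flask volume, shaking and growth phase.

2. I will harvest directly into ice-cold trichloroacetic acid at a final 10% (w/v), to stop thiols from reacting during handling.

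3. I will wash the pellets with acetone and dissolve them in buffered SDS with AMS, treating every sample alike.

4. I will run nonreducing gels with a reduced, alkylated standard for each protein, and blot for the tag.

5. I will divide the oxidized signal by the total in each lane and rank candidates by the drop from wild type to mutant.

6. I will repeat the best candidates from fresh colonies and check that the dsbA plasmid restores their oxidation.

Candidates with small shifts will simply go into my notebook as not pursued. I am going ahead with shaken cultures and handing over the three clearest confirmed hits.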